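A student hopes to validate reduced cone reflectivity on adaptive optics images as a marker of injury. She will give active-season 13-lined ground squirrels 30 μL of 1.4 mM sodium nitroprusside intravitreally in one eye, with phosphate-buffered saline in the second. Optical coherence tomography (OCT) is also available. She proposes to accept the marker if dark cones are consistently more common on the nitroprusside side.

Would equal counts in both eyes discredit the marker?

No. This regimen damages around half of the saline-injected eyes too, through a route still unidentified. A good marker could read equally high in both.

What should she compare instead?

She should compare each eye with its own preinjection adaptive optics and OCT images, treating both eyes as outcomes, and include separate squirrels given only saline.

When should she accept the marker?

She should accept it if dark cones increase where OCT shows new damage, on either side, while staying stable in the saline-only animals.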